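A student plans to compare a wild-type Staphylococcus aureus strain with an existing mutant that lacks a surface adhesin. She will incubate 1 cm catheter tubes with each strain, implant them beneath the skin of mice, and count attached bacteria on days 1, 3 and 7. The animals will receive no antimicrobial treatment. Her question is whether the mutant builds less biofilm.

Question 1. What matters most in preparing the implants?

Answer. Cut equal, intact tubes from one batch and inoculate both strains identically.

Question 2. When would she also need pieces split lengthwise and implanted lumen down?

Answer. She would need them before declaring a systemic antibiotic ineffective, since intact tubes may hide a drug's activity.

Question 3. Does that affect her design?

Answer. No. She gives no antibiotic and is measuring biofilm formation alone. She should implant intact tubes and compare the strains at each time point, using each mouse's average log10 CFU.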